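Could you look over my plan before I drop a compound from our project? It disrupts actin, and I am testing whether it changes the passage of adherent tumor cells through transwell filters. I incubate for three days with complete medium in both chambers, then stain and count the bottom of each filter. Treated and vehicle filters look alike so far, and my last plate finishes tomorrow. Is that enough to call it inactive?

Not yet, so save tomorrow's lower wells. In long runs with serum, cells can pass through and then fall off. An actin drug may swell that population without altering your filter counts.

Count viable cells in the lower medium, then fix and count those on the plastic beneath. Scale filter and floor separately, multiplying mean cells per field by surface area over field area. Report the filter total, the floor-plus-floating total, and their sum. A larger sum means more cells accumulated beyond the filter, though division and survival also contribute. Your earlier filters describe only cells that stayed attached.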